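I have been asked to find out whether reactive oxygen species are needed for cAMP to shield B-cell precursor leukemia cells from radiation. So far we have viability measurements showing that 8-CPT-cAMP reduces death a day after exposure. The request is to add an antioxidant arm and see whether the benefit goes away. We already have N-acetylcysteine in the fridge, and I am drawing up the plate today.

My readout for lost protection is extra death, so I need an antioxidant that stays harmless with the agonist present. N-acetylcysteine fails that requirement. With 8-CPT-cAMP it drives these cells into apoptosis without any radiation, apparently for reasons other than scavenging. An antioxidant-only well would look fine while I reached a false conclusion.

I'll use 100 μM ascorbate for an hour, follow with 100 μM agonist, and irradiate after 45 minutes. The plate needs vehicle, each compound and the pair, with an unirradiated duplicate of everything. I'll take CellROX Green readings at two hours to verify scavenging, and propidium iodide readings at 24.

The unirradiated pair decides whether I can continue. If it kills clearly more than either compound, I change antioxidants rather than subtract. Otherwise I calculate 1 − (irradiated viability / matched unirradiated viability) and ask how much the agonist lowers it. A smaller benefit with lower ROS supports dependence, pending a second compatible scavenger. An intact benefit with lower ROS argues against it.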